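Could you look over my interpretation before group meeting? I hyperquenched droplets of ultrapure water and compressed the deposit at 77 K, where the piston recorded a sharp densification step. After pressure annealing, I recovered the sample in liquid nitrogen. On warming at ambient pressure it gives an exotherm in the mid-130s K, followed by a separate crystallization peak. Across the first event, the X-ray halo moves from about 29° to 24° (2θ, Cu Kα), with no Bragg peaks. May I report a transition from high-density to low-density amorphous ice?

Yes, that is the right reading. Evidence like yours becomes ambiguous when a glass holds enough solute to dominate its behavior. Such a glass turns mobile near 140 K and sheds its densification, releasing heat and shifting its halo through relaxation alone. One then has to establish whether the dense and expanded states have distinct glass transitions. Your droplets were ultrapure water, so there is no solute-dominated glass to produce that imitation, and you can follow the usual plan.

First, report the compression step along with your annealing and recovery conditions. Next, give the exotherm's onset and heating rate, and integrate it separately from crystallization. Finally, show both diffraction patterns, noting that the absence of Bragg peaks supports an amorphous product. You can call that product low-density amorphous ice without running a concentration series.

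Laboratories have mixed results on how far this assignment extends into solutions, and preparation affects the transition temperature. Check your onset and halo positions against pure water prepared by a similar route as you write up.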